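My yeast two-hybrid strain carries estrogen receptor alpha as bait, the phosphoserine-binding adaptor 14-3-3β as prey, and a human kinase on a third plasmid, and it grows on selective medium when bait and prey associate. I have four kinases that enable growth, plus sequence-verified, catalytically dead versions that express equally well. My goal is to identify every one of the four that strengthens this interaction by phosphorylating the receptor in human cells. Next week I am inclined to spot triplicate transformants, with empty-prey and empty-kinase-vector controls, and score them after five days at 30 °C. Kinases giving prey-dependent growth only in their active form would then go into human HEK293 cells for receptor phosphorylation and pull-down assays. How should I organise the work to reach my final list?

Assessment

Growth could arise from the receptor activating the reporter without 14-3-3β, especially once phosphorylated, but the empty-prey controls would reveal that. An unusual transformant is unlikely to mislead across triplicates, and equal expression makes instability a poor explanation for any failure of a dead kinase. A kinase that passes by phosphorylating something other than the receptor would be examined again in human cells. False positives therefore have a later check, whereas a rejected kinase has none.

Rejection would occur whenever the dead version also supports growth, which assumes that it has no activity at all. Sequencing confirms the substitution, but catalytic mutants can retain a small fraction of normal activity. Here the enzyme is expressed from a plasmid for days, and bound 14-3-3 shields phosphoserine from phosphatases, so even slow phosphorylation can accumulate. The reporter then needs only to cross a growth threshold, and five days allows slow spots to catch up with saturated ones. A greatly weakened kinase could thus look just like its active parent, and an especially efficient receptor kinase would be most at risk of exclusion.

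A dead kinase might also bridge bait and prey physically. That would support growth in yeast without showing that the active enzyme makes no contribution through phosphorylation in human cells. Growth with both versions is therefore ambiguous. Whether any of these four will behave this way is unknown, but the risk is credible, and filtering so few candidates saves little work when the aim is a complete list.

Take all four kinases into HEK293 cells, treating the yeast spotting as supporting evidence only. Compare each active kinase with both its dead version and empty vector, so that residual activity cannot conceal an effect. List those that increase receptor phosphorylation and 14-3-3β pull-down, provided that the gain in binding is reduced when the receptor sites concerned are changed to alanine.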